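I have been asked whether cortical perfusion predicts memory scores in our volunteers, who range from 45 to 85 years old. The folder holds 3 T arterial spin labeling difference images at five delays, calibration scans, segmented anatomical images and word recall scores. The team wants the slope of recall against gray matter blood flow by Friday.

These images arise by subtracting scans with and without labeled blood, so they show labeled water wherever it has gone. Some enters cerebrospinal fluid (CSF) and lingers. A partial volume regression with only gray and white matter credits this mostly to gray, inflating it by roughly 10%. Because sulci widen with age, that error could leak into my memory slope.

I will resample all three compartment fractions to the perfusion grid, fit a Buxton model with an arterial term, and subtract that term. At each delay I will solve ΔM = pGM·mGM + pWM·mWM + pCSF·mCSF by least squares in 5×5 neighborhoods, where p denotes fractions and m denotes pure signals. Fitting the kinetic model to mGM gives the flow I will relate to recall.

The accuracy gain rests on simplified simulations, so I will also drop CSF, rerun, and see whether the difference tracks age or moves the slope. I will not offer mCSF as a blood–CSF exchange predictor, since arterial signal remains in it.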